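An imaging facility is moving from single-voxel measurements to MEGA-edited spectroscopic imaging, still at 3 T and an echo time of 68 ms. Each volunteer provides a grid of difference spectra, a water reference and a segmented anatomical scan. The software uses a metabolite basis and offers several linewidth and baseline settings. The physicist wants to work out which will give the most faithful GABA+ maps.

Write each voxel's signal near 3 ppm as G + M + X + noise. G is GABA, M is a similar amount of co-edited macromolecule signal, and X is any unrelated feature at 3.2 ppm. The target is G + M.

Fitting divides that same signal into a GABA component, a baseline and a residual. If the baseline is flat and the residual is only noise, the component must therefore equal roughly G + M + X. It has broadened, and variation in X now appears as variation in GABA+. A narrower fit that leaves visible peaks can be more faithful.

So overlay the mean data and fitted parts, and distrust components covering 3.2 ppm or baselines rising beneath 3.0 ppm. Preferably, represent M by a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, with a stiff baseline. Sum it with GABA and recheck the shapes.

Because G rises with grey matter fraction, also compare each setting's rank correlation with that fraction, using water-referenced values without tissue correction and bootstrapping whole volunteers. The evidence comes from single voxels, so confirm the pattern in your own overlays.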